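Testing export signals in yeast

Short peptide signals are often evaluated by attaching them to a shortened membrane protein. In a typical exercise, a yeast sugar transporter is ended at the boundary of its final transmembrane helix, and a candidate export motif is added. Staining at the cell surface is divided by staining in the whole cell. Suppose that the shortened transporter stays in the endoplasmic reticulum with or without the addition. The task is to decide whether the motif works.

This result cannot yet decide the matter. Cutting at the boundary often removes a lysine or arginine that anchors the helix's cytoplasmic end, and a poorly seated protein may be retained despite a functional motif. Check for such a loss, then restore the native residue in both constructs and measure all four together. Export only when residue and motif are both present suggests that the junction concealed the motif's activity. Do this before restoring larger domains. The effect is documented in one receptor, so treat it as a possibility to test.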